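A jar of soil given glucose can release less soil-derived carbon dioxide while producing more ammonium. Microbes possibly respire the sugar while still dismantling organic matter for nitrogen, so the gas alone may wrongly suggest slower decomposition.

Likewise, the nuclear import blocker importazole can lower a tagged protein's overall abundance, possibly by hindering plasmid expression. The weakened nuclear signal then exaggerates the block. In both cases, the treatment reaches the indicator by a second route.

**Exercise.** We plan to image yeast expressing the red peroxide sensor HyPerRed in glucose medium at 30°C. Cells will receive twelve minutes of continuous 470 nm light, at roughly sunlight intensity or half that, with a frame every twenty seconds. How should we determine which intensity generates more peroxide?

**Solution.** The stimulus also strikes the reporter, and anything that weakens a reporter makes its target seem scarcer. Light corresponds to the sugar or drug, and fluorescence to the gas or nuclear signal. Blue light happens to bleach HyPerRed, so raw traces could rank the intensities backwards.

Expect about two flat minutes and then a decline, steeper under stronger light, even while peroxide rises. Image the peroxide-insensitive C199S variant at both intensities with identical settings. Divide every cell's fluorescence by its value before illumination, then divide each sensor value by the C199S mean for that time and intensity. Peroxide appears as the sensor fading less than C199S, so rank the intensities by how far this ratio climbs above 1.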